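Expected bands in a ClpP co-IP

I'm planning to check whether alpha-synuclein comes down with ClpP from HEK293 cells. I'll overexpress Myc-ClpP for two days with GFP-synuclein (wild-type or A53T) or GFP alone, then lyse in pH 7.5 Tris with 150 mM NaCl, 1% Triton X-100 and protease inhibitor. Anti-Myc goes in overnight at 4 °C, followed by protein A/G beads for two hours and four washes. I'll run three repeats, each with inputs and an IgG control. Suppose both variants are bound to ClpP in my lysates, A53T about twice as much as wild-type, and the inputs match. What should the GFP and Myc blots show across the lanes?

My blots will respond to tags, plus anything the secondary antibody recognises. Eluted IgG could give bands near 50 and 25 kDa, close to GFP-synuclein at roughly 42 kDa and to GFP and Myc-ClpP at roughly 27 to 30 kDa. Those bands would also appear in the IgG control, so I could identify them and use a conformation-specific secondary if they crowd the signal. I'd also confirm that Myc is C-terminal, as is usual for ClpP, because its N-terminal targeting sequence is removed on import.

Could overexpression force the association? It could favour binding that is rare at natural levels, but I'm assuming the complexes exist in these lysates, so that wouldn't change the bands. Could A53T simply stick to beads? Then I'd see it with control IgG too. With no ClpP association, anti-Myc would recover ClpP with only that background level of GFP signal.

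So I expect the GFP inputs to show matching wild-type and A53T bands near 42 kDa, and free GFP near 27 kDa. The anti-Myc pull-downs should show both fusions, with A53T about twice as strong at an unsaturated exposure, and little or no free GFP. The Myc blot should show even ClpP across the inputs and similar recovery in all three anti-Myc lanes, including GFP alone. The IgG lanes should show essentially nothing beyond antibody chains.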